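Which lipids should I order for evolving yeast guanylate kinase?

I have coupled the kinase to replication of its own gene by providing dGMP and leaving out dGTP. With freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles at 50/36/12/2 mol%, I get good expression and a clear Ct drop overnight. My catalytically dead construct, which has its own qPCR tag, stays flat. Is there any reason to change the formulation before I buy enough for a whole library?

Most people would keep that membrane and dilute the library to one gene per vesicle. That separates the genes, but your selection also needs the nucleotide product to stay with its maker, and charge does not guarantee this. A dead construct that stays flat by itself can replicate substantially when producers share its tube.

Add cholesterol to your order. Begin with 35 mol% DOPC, 25.2% DOPE, 8.4% DOPG, 1.4% 18:1 cardiolipin and 30% cholesterol. The more tightly packed bilayer is less permeable, and you can hope for about twice the enrichment per round.

Then test it against your current formulation, in replicate. For each, prepare one batch of vesicles with the live gene and another with the dead gene. Finish all freezing and thawing before combining portions 1:1, and keep some of each batch unmixed. Incubate everything with external DNase. Separate loading matters because it rules out the two genes having been packaged together.

Run tag-specific qPCR on starting and final samples. Fold amplification is A = E^(Ct_start − Ct_end), with E being the gain per cycle, ideally 2. Look first at the dead gene: a larger A in the mixture than alone means the neighbors are feeding it. Then calculate A_live/A_dead in the mixture, and pick the formulation that maximizes it while returning enough live DNA. If feeding is still heavy, consider trapping or diluting the escaped product and test again.

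Before committing the library, try a run with the two DNAs premixed. Should enrichment fall, suspect shared vesicles and load less DNA. Allow for several rounds, each improving the live-to-dead ratio by roughly your enrichment factor.

I would postpone the bulk order until you have those numbers. Leakage is the likely mechanism but has not been shown directly here, and 30% is an unoptimized, partial remedy.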